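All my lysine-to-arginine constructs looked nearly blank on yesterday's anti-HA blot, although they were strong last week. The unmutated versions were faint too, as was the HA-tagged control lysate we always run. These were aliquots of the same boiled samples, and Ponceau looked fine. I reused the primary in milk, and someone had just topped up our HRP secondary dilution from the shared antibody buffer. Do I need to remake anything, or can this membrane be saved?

The membrane can very likely be saved, and you probably only need fresh secondary. I suspect the shared buffer contains sodium azide, which inhibits HRP. Your control faded too, and Ponceau was fine, so this points to detection and gives no reason to remake constructs or samples.

1. Check the buffer's label or ask who made it, and discard the topped-up secondary. Even without azide, topping up may have overdiluted it.
2. Wash the membrane three times for 10 minutes in fresh TBST. There is no need to strip it. If it is PVDF and has dried, wet it in methanol first.
3. Add fresh secondary at your usual dilution, typically 1:5,000 to 1:10,000, in azide-free 5% milk in TBST for an hour at room temperature.
4. Wash three times and develop with freshly mixed ECL. If the control returns, the secondary was the problem.
5. If it stays faint, the reused primary is the next suspect, because antibodies keep poorly in milk. Reprobe with fresh anti-HA overnight at 4°C, followed by fresh secondary.

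For a quick check before discarding the old secondary, add a microlitre each of old and fresh dilution to separate drops of ECL and image them. If neither glows, replace the ECL, then suspect the secondary stock. Rerun spare aliquots only if fresh reagents fail to restore the control.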